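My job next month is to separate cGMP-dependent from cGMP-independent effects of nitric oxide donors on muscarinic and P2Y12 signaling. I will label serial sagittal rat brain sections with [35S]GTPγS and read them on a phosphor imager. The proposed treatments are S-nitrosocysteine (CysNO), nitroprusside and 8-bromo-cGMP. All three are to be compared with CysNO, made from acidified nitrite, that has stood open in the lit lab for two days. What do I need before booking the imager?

Above all, I need a different baseline. CysNO aged like that leaves almost no receptor-stimulated binding in rat brain sections, and a phosphor screen will record that loss just as film would. Against it, even an inactive treatment would look stimulatory. Checking that the S-NO absorbance has vanished would not protect me.

First, I'll run a pilot on adjacent sections with buffer, fresh CysNO, aged CysNO and equally aged vehicle lacking thiol. Each gets basal, muscarinic and P2Y12 conditions. If the aged vehicle inhibits, I'll look into the mixture, starting with its pH. If only the aged donor inhibits, breakdown products become the better lead. Either result rules it out as a control. Should it match buffer in my assay, I may keep it.

Second, I'll make donors immediately before use. For S-nitrosoglutathione (GSNO), one recipe is to mix 100 μl each of 100 mM sodium nitrite, 150 mM HCl and 100 mM reduced glutathione. After 10 minutes in the dark at room temperature, I'll neutralize with 150 μl of 100 mM NaOH and check the concentration by UV.

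Third, I'll apply 1 mM CysNO or 0.5 mM GSNO for 60 minutes during GDP loading, shielded from light and without dithiothreitol. Fresh S-nitroso-N-acetylpenicillamine will be my third donor. Parallel sections get buffer, 0.5 mM nitroprusside or 0.25 mM 8-bromo-cGMP.

Fourth, I'll label for 90 minutes at 20°C, with and without 1 mM dithiothreitol, and subtract basal from stimulated signal within each treatment.

Fresh S-nitrosothiols raise muscarinic responses and lower P2Y12 responses, and dithiothreitol reverses the CysNO and GSNO effects. Nitroprusside and 8-bromo-cGMP do not reproduce the pattern. If my sections agree, I'll call S-nitrosylation the likely mechanism, leaving room for S-thiolation. I'm booking the imager with buffer as the reference for every treatment.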